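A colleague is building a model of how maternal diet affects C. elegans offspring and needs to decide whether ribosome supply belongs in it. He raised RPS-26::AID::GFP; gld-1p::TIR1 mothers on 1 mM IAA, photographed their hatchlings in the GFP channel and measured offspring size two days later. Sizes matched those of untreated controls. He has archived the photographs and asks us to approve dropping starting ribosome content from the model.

Keep that term for now, because these hatchlings may never have been depleted. Even at 1 mM, gld-1p can leave their RPS-26 intact. Evidence for this is limited, so check background-subtracted GFP per area in the archived photographs. If it is unchanged, switch to sun-1p::TIR1, active in germline and early embryo, and treat mothers with 250 µM for 24 hours from L4 at 25°C. Confirm a drop of roughly a tenth, then base the modeling decision on growth 2.5-6 hours after hatching. Recovery during L1 can hide the effect by day two.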